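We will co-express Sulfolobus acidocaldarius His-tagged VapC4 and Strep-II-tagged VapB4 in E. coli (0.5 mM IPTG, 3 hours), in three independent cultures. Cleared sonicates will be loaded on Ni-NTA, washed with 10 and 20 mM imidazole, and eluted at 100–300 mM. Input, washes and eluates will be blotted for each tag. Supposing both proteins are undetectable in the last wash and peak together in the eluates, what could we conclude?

The inference rests on VapB4 being retained through its partner, since it has no His tag of its own. The eluates are compared with the last wash, but these differ in imidazole concentration as well as in VapC4 content. Anything bound directly to nickel could also survive the wash and be released on elution, so that comparison excludes leftover lysate without cancelling direct binding to the resin.

For direct binding to explain the result, however, VapB4 would have to hold on through 20 mM imidazole without detectable leaching and then peak in the same fractions as a His-tagged protein. That generally requires a cluster of exposed histidines. The Strep-II tag has only one, and a small antitoxin is unlikely to supply such a cluster, which is easily checked from its sequence. Aggregated protein could lodge in the column, but clearing removes most of it, and the remainder would not be expected to elute sharply with imidazole. Weak background binding is possible, but is a poor explanation for a clear shared peak, particularly as cognate VapB and VapC proteins typically bind tightly.

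The two blots also use different detection reagents, whose sensitivities do not cancel. This prevents reading a molar ratio from band intensities, but does not affect where each protein peaks. Their different tags and band positions allow each to be followed separately.

The reasonable conclusion is that VapB4 and VapC4 associate when co-expressed in E. coli, forming a complex stable enough to survive washing, most likely through direct toxin–antitoxin binding. Running a lysate containing only Strep-tagged VapB4 over the resin would be a useful confirmation, and should give little or none in the eluate. The experiment does not establish stoichiometry, affinity, neutralisation of the toxin, or complex formation in Sulfolobus itself.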